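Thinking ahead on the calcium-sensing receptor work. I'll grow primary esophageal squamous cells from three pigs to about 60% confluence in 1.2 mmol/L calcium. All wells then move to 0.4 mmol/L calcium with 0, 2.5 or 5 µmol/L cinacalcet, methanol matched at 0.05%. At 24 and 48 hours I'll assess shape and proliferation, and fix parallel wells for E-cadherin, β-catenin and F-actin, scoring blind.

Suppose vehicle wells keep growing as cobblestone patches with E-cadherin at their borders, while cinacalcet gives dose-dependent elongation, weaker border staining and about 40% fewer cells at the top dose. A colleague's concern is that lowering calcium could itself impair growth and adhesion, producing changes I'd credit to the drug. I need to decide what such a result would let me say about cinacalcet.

For the calcium reduction to be mistaken for a drug effect, it would have to affect treated wells more than vehicle wells. All undergo the same switch with the same methanol, and the vehicle cells keep growing with junctional E-cadherin. Lower calcium alone therefore cannot explain a difference that increases with dose. It might sensitise cells to cinacalcet, but that would still be a drug effect under the stated conditions.

The step these controls cannot check is attribution to the receptor. Cinacalcet is a lipophilic amine, and at several micromolar, effects on ion channels or cell survival are plausible and could also be dose-dependent. This limits the mechanistic claim without weakening the comparison with vehicle.

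The result would support saying that, in 0.4 mmol/L calcium, cinacalcet causes dose-dependent elongation and weaker junctional staining in primary pig esophageal cells, with about 40% fewer cells than vehicle at 5 µmol/L. The existing control answers the colleague's concern. Attributing the lower count specifically to slower proliferation would need division and death measurements, and attributing the changes to the calcium-sensing receptor would need knockdown or comparison with the less active enantiomer.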